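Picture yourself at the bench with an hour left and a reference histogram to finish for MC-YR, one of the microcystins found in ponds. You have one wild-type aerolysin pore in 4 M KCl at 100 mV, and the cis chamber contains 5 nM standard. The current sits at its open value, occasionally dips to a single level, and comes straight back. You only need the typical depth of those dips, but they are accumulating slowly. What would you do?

Most of you would add more standard, and here you would be right. That instinct fails when aerolysin is already overloaded, as it can be with micromolar MC-LR or just 50 nM MC-LW. Blockades then develop two levels and stick, and you have to dilute. But you have only a tenth of MC-YR's working concentration, and your pore is standing empty. So bring it up to 50 nM, stay at 100 mV, see that the dips still clear, and carry on collecting your histogram.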